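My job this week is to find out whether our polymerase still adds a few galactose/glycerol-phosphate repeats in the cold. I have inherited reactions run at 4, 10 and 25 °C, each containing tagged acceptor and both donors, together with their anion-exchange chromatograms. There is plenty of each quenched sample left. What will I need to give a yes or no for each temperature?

Each product peak gets its position from two competing effects: galactose brings elution forward, and glycerol-phosphate delays it. A chilled, sluggish enzyme could therefore add five repeats while leaving my chromatogram almost unchanged. That column suits single transfers or longer chains, so I need 25% PAGE, checked first with known short products. I will load the leftovers, image any tag fluorescence and stain with Alcian blue and silver. A temperature earns a yes when I see an acceptor-dependent ladder or smear that differs from both unreacted acceptor and single-transfer controls.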